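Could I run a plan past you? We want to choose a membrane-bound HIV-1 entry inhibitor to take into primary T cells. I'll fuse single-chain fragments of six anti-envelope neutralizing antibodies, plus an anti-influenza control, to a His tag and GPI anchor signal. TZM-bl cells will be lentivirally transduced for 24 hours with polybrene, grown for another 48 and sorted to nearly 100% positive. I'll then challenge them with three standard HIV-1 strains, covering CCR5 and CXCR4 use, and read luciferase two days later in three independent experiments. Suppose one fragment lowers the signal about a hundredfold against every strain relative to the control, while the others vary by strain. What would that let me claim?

The comparison depends on what the anti-influenza cells share with the candidate cells. Both undergo polybrene exposure, transduction and sorting, and both display a His-tagged, GPI-anchored fragment. General effects of those steps should largely cancel. Any background activation of the luciferase reporter by the vector would raise the signal floor and tend to understate protection.

An anchored fragment might nevertheless lower surface CD4 or coreceptors, and an effect peculiar to one fragment would not cancel. However, these antibodies bind viral envelope, and the control already covers the burden of an anchored protein. TZM-bl cells carry abundant CD4 and CCR5, so a hundredfold fall across both coreceptor types would require drastic loss of CD4 or of both coreceptors. That is unlikely, and the strain-dependent results with the other fragments fit envelope recognition. Receptor staining would be a simple confirmation.

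Sorting to nearly 100% positive also does not equalise surface density. Differences in display could influence the ranking, but good display is part of what makes a construct useful, so this only limits claims about intrinsic antibody potency.

The result would support the claim that this anchored fragment reduces infection of TZM-bl cells by about 99% for all three strains, spanning CCR5 and CXCR4 use, most plausibly by blocking envelope-mediated entry. It is the most consistently protective of the six constructs and the right one to take forward. Protection in primary T cells and breadth across diverse isolates remain to be shown.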